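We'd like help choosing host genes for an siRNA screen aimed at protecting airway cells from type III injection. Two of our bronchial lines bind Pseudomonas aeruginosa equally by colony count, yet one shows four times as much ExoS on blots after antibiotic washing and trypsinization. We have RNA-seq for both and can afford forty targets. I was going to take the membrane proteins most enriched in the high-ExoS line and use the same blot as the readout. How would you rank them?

Before ranking anything, find out whether that line simply engulfs more bacteria. Even Pseudomonas uptake can vary severalfold between lines, and trypsin spares ExoS contained in or secreted by internal bacteria. Colony counts pool both locations, so you could spend all forty targets studying uptake.

Set up slides with the blot's medium, dose and timing, plus a time before rounding. Stain external bacteria, fix and permeabilize, then stain all bacteria in another color. Those lacking the first label are internal. Score about 150 cells per condition over independent infections, and compare the between-line ratios of internal bacteria, external bacteria and ExoS.

If uptake is similar or negligible, your enrichment ranking is a sensible start. If the internal ratio is also near four, these lines give you no clear injection difference to rank genes against, and dividing by external counts will not rescue one. That match is only correlative, so check whether equalizing uptake equalizes the bands before ordering.

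Either way, repeat the counts for every hit, because a knockdown that reduces entry can also weaken the band.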